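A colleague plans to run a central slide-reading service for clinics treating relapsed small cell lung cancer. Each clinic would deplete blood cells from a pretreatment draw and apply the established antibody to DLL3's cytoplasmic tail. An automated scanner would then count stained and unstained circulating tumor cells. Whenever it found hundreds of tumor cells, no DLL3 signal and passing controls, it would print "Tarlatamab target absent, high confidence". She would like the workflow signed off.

An antibody tells you about its own epitope and nothing else, however many cells the scanner counts. This one reads the tail, while tarlatamab engages the extracellular domain. Patients with exactly the slides she would mark "high confidence" can respond, and their tumor cells can lack a normal tail splice variant. My bet is that this change defeats the stain and leaves the drug something to hold. Passing controls show only that the antibody works on the control cells.

The score is still worth issuing, because a positive fraction under 25% is followed by progression roughly three times in four. But clinics should save cells for restaining and RNA. A cell-rich negative slide should prompt parallel tail and validated extracellular stains, with positive and negative lines. If only the outer domain lights up, sequence the tail-encoding region. In that event, I'd try an antibody against the drug's binding site first and revalidate the threshold.

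I would sign off once that follow-up is included and the printed line reads "DLL3 cytoplasmic epitope not detected".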